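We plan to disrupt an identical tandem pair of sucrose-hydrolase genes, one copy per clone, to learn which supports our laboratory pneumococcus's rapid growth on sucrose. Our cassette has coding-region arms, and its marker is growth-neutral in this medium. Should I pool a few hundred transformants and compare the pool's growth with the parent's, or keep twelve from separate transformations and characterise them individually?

Most people would first ask about the marker's fitness cost, but yours has none in this medium. I'd look instead at the unknown mixture you get when one construct fits two places. An average over a mixture reflects whatever is plentiful in it, and cannot tell you that an expected component is absent.

If your pool consists of insertions in the less useful copy, it will grow like the parent. Hundreds of transformants would then seem to testify that each copy is expendable.

Identical tandem copies really can yield knockouts that unevenly, with the probable driver never recovered. The reason is unknown, and I can't say how far it extends beyond the one locus where it's known.

Keep the twelve separate, and map them before measuring growth. Use a primer past the insertion site with an outside primer for the first copy and a junction-spanning primer for the second, making sure that the duplication hasn't collapsed. Compare the two mutants if you get them. If one never appears, don't call it lethal or redundant. Try retargeting with a homology arm unique to that copy's position.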